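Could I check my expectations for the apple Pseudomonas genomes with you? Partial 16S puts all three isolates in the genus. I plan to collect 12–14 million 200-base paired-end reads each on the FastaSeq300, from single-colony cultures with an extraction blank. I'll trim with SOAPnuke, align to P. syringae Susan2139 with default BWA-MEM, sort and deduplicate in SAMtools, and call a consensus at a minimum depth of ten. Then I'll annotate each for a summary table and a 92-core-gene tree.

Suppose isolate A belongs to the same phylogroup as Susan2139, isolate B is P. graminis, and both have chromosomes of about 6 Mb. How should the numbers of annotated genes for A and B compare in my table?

Consider what happens to a gene from isolate B. It passes through culture, extraction and sequencing as well as one from A, with roughly 400-fold coverage or more. At alignment, however, its reads survive only if they resemble Susan2139. P. graminis is only roughly 80% identical to P. syringae across shared sequence, meaning about 40 mismatches per read. Default BWA-MEM will clip or fail to place many such reads. Conserved genes get through, while divergent ones fall below depth ten and become gaps or fragments.

Genes absent from Susan2139 have nowhere to align at any depth. That costs A some accessory genes, but costs B a substantial part of its genome. Your blank won't reveal this, and the tree may look sensible because its conserved genes map best.

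Expect B to show far fewer annotated genes than A despite their equal chromosome sizes. As rough estimates, A should give 4,500–5,000, while B could have half as many intact genes or fewer, although fragments may pad its count. If uncovered positions are filled from the reference, similar counts would simply reflect Susan2139. Assemble the reads de novo before annotating, and both should give roughly 5,000–5,500 genes.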